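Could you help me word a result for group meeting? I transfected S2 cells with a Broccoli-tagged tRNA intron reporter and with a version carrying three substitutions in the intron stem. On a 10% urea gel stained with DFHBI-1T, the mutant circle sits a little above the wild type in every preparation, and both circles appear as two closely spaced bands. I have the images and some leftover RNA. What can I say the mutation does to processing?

For now, say, "The mutant migrates more slowly, and the cause is undetermined." Leave out even "consistent with altered cleavage." Small circles can stay partly folded in urea, so substitutions can slow them without changing the junction, and one junction can give two bands. Conformation or base modification should head your list, although neither is proven.

Reverse transcribe the leftover RNA, amplify with divergent primers, and sequence several clones per construct. Align each junction to its own precursor. If the junctions match, report that you detected no change in splice sites.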